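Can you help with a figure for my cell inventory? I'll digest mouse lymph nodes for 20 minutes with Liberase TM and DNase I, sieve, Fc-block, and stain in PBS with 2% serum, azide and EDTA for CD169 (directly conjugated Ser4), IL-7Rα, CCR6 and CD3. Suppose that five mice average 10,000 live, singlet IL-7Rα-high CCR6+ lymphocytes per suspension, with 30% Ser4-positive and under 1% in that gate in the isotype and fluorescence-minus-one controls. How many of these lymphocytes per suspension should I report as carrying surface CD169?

Report about 3,000 per suspension, which is 30% of 10,000, with the spread across your five mice. Background below 1% changes that by fewer than 100 cells.

Those controls wouldn't reveal Ser4 binding an unrelated epitope, but that would require an established CD169 monoclonal to recognise a second antigen on a large share of these cells, and nothing here suggests it does. Fc blocking and direct conjugation also remove the usual sources of false staining. Lymphocytes can carry real CD169 on attached macrophage fragments, so the signal needs no cross-reaction to explain it. List them as surface CD169-positive as isolated, which holds whichever cell made the protein.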